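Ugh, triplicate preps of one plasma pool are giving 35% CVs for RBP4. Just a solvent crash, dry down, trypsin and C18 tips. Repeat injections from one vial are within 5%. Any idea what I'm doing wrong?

My bet is the solvent crash. Your repeat injections clear the instrument, leaving these suspects in order:

1. RBP4 is partly precipitating. It is 21 kDa and bound to transthyretin, so recovery in the supernatant can swing with small handling differences. It is abundant enough that you can skip the crash.
2. The dried protein is redissolving or digesting unevenly, especially if you keep the pellet. Avoid overdrying, use a denaturant, and reduce and alkylate, since RBP4's three disulfides hinder trypsin.
3. The tips are overloaded or drying out. Keep them wet and stay within capacity, only a few micrograms for 10 µL tips.

For the next triplicate, dilute plasma tenfold and take 20 µL into 1% deoxycholate in 50 mM ammonium bicarbonate. Reduce with 5 mM DTT (60 °C, 30 minutes), cool, alkylate with 15 mM iodoacetamide (dark, 30 minutes) and digest overnight at 37 °C with 5 µg of trypsin. Acidify to 1% formic acid, spin out the deoxycholate and desalt a small aliquot.

Run your current prep alongside, adding heavy peptide before the tips in both. Tight ratios with scattered areas implicate the cleanup, while scattered ratios point upstream. Without heavy peptide, split one digest across three tips. If direct digests still vary, try another RBP4 peptide without methionine or awkward cleavage sites.

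If you need to keep the crash and work from the supernatant, try 60% acetonitrile on plasma diluted in plain water, since buffer salts can push small proteins into the pellet. RBP4 may still precipitate, so check both fractions.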